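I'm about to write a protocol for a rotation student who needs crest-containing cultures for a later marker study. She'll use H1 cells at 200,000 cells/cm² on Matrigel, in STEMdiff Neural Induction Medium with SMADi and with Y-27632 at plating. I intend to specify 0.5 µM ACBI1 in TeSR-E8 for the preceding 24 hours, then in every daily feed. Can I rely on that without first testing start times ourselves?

Yes, I can. Her cell line, compound, dose and monolayer protocol are the very ones for which this schedule is known to work, so a timing pilot would change nothing. What I must prevent is her treating the first dose as optional. ACBI1 clears BRG1 quickly, yet beginning at plating would leave her with no more crest than vehicle gives. I'll make the day −1 dose step one, explain that beside it, and tell her to keep dosing and expect about a tenth of cells to be crest by day 6.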